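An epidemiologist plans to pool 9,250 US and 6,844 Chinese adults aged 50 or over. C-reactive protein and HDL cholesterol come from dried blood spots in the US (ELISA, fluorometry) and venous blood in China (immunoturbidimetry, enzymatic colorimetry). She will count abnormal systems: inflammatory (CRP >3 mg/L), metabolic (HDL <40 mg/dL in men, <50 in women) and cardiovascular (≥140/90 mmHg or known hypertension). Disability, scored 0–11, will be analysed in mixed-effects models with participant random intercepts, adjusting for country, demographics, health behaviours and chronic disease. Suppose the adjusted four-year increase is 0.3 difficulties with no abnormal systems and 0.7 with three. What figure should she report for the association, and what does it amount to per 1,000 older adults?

She should report 0.4 additional difficulties per person over four years (0.7 minus 0.3) for three abnormal systems versus none, with its confidence interval. Per 1,000 older adults, that is about 400 extra difficulties, or 700 against 300. It does not mean 400 more disabled people, because one person can acquire several difficulties.

Dried spots and venous assays can place borderline people on different sides of a cutoff, which raises the question of whether the groups partly stand in for country. However, assay method coincides with country, and the increases being compared are already adjusted for country. The gap needed would also be large. As a rough illustration, even if the Chinese share of the two groups differed by 30 percentage points, the countries' four-year increases would have to differ by about 1.3 difficulties to produce 0.4, far more than either group's whole increase. Within each country, assay errors unrelated to later disability would tend to blur the groups and weaken the association. The adjusted estimate of 0.4 stands.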